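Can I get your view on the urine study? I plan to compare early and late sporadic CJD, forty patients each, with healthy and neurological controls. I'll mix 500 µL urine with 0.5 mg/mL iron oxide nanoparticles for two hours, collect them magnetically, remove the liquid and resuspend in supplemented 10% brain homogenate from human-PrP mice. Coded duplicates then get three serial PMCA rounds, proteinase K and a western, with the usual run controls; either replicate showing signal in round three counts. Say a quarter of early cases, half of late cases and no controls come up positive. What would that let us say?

If this study gave a misleading answer despite clean run controls, the likeliest hidden step would be the transfer from urine into the first PMCA round. A positive control seeded directly into substrate never meets urine residues or nanoparticles, so it could amplify while patient samples were inhibited. However, removing the liquid discards most soluble inhibitors, and serial passage dilutes what remains, typically about tenfold per round. Even if the particles are carried at 0.25 mg per sample, assuming that 0.5 mg/mL is the final concentration, every group receives the same load. Some weak samples could be lost, but inhibition would lower the detection rate without creating positives. To produce the stage difference, it would have to hide half the otherwise detectable early cases while sparing late ones, which is unlikely.

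A second possibility is that late samples differ for reasons other than shedding. Dehydration, catheters and urinary infection can concentrate urine or add blood and cells, and the groups may differ in CJD subtype, which affects amplification. These could contribute to the gap, so creatinine, urinalysis and subtype are worth recording. They would not explain why signal occurs only in CJD.

Contamination or spontaneous conversion is also conceivable after three rounds with either duplicate counting. Yet coded controls processed alongside the cases have the same opportunities, and thirty positive patients with no positive controls makes that a poor explanation.

The result would support the conclusion that prion seeding activity is detectable in the urine of some sporadic CJD patients, including early cases, and more often in late disease. Sensitivity would be about 25% early and 50% late, or 38% overall, with no false positives observed. The stage difference, 10 versus 20 of 40, is modest evidence of an association and does not demonstrate a rise within individuals. A negative test would not exclude CJD or shedding, and a positive would not establish that urine transmits disease.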